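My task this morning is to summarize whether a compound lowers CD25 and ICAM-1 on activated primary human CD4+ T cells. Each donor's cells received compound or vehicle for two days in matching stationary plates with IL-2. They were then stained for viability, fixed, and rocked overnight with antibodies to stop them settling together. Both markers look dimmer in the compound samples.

Blaming the rocker would wrongly discount the compound's effect. Days of gentle agitation can lower both markers on living, activated CD4+ cells despite IL-2. Results differ by lab, so for rocked cultures I would check the baseline against static controls. These cells, however, were fixed before they moved and could no longer change their activation state. I will proceed normally, calculating log2(compound/vehicle intensity) per donor and marker among single cells that were viable at fixation, then reporting the mean and confidence interval as the treatment effect.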